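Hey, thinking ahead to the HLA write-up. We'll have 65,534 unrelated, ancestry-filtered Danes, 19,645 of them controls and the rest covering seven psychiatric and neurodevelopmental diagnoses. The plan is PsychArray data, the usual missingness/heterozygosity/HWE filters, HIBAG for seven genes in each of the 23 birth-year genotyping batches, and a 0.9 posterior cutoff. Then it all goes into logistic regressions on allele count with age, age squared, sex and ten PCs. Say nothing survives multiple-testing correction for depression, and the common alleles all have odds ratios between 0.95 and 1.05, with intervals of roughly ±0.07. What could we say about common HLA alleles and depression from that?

The useful information is in the intervals, since failing to survive correction says little on its own. With estimates between 0.95 and 1.05 and margins of roughly 0.07, even the outermost limits reach only about 0.88 and 1.12 per allele copy. Those intervals already reflect the number of depression cases and controls in the comparison, so report those counts alongside the 65,534.

The thing I'd think through is whether imputation could have flattened a real effect. Wrong calls unrelated to diagnosis do pull odds ratios towards 1, but shrinking a true 1.2 to 1.05 would mean losing roughly three quarters of the effect on the log scale. That would take very poor calls. Common alleles in northern Europeans are where HIBAG works best, and you're keeping only posteriors of at least 0.9, so I'd expect attenuation of a few percent of the effect. Running 23 batches doesn't change that much: they use the same array, common alleles are tagged by many markers, and any batch artefact would have to oppose a real association almost exactly to hide it.

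Ancestry is an obvious influence on HLA frequencies, but you've filtered on it and included ten PCs in an already fairly homogeneous population.

So you'd have an informative negative result. I'd write: “We found no evidence that common alleles at the seven HLA genes examined are associated with depression in this Danish population. Per-allele odds ratios ranged from 0.95 to 1.05, and the confidence intervals argue against changes in odds larger than about 12% in either direction.” Effects of a few percent remain compatible with the data, but you can say with confidence that none of the common alleles tested has a moderate or large per-copy effect on depression risk.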